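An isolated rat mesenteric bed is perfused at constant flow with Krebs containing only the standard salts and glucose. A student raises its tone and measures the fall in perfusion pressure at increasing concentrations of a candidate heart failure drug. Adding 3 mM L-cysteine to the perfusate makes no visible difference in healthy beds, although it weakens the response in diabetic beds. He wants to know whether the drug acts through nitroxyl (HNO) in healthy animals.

Add EDTA to the perfusate and verify that cysteine inhibits a known HNO donor in healthy beds before drawing any conclusion.

**Question 1. Why do his present curves not answer the question?**

When Krebs contains no chelator, healthy rat mesenteric arteries can respond almost fully to the HNO donor Angeli's salt only minutes after receiving 3 mM cysteine. With EDTA, inhibition returns. His perfusate could thus have hidden an HNO response. The diabetic beds offer no reassurance, because diseased vessels can show inhibition under the very conditions in which healthy vessels do not. Copper-driven conversion of HNO to nitric oxide (NO) is the likely, though unconfirmed, reason. He should report an inconclusive result and list the perfusate's ingredients.

**Question 2. How should he run the repeat?**

He should perfuse with about 26 µM EDTA from start to finish. In both healthy and diabetic beds, he needs complete curves to the drug and Angeli's salt, with and without 3 mM cysteine started five minutes in advance. Support for EDTA comes from a single donor in rat mesenteric arteries, so his positive control decides whether the concentration is adequate.

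He should also test for NO using a 15-minute pretreatment with 100 µM hydroxocobalamin, which ought to shift DEA/NO roughly four- to eightfold. Resistance to hydroxocobalamin says nothing about whether cysteine worked, and ODQ suppresses responses to NO and HNO alike.

**Question 3. How should he interpret the new curves?**

He calculates ΔpEC50 by taking the scavenger pEC50 from the control pEC50, giving a fold shift of 10^ΔpEC50. He reports ΔpEC50 and the change in maximal dilation with confidence intervals. A rightward shift or a smaller maximum is sufficient for inhibition. When both agents are inhibited, HNO is supported but unproven, as cysteine can also weaken responses to sulfide donors. When only Angeli's salt is inhibited, the evidence is against extracellular HNO. When neither is, the test has not worked.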